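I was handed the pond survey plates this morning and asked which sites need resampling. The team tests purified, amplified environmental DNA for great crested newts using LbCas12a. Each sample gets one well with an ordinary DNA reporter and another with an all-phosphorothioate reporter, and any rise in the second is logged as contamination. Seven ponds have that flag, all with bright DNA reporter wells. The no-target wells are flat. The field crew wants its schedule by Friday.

Before sending anyone out, I need to know whether clean positives would trigger that flag. They could, because activated LbCas12a still cuts fully phosphorothioate or 2′-O-methyl strands. These ponds may simply have newts. I'll order a control with locked nucleic acid at every position, since partial substitution only slows or steers cutting. Results vary between labs, so I'll check with clean target that it stays dark and runs intact on a gel. Then I'll retest the stored samples and schedule visits only where problems persist.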